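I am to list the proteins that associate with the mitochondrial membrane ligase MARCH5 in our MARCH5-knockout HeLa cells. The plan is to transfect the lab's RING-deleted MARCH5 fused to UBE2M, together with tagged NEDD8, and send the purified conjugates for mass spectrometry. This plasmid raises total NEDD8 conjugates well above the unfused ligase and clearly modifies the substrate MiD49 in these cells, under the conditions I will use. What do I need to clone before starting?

I should use the existing plasmid and clone nothing. With an untested membrane ligase fusion, I would compare short cytosolic fragments against the full RING deletion, because the long AMFR/gp78 fusion is expressed yet labels poorly, while its short CUE-containing fusions work. That comparison serves to find a construct that both raises total labeling and modifies a known substrate. Mine already does both, in the very cells I will screen. I'll run the routine blots on the preparation, purify the conjugates and submit them as planned.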